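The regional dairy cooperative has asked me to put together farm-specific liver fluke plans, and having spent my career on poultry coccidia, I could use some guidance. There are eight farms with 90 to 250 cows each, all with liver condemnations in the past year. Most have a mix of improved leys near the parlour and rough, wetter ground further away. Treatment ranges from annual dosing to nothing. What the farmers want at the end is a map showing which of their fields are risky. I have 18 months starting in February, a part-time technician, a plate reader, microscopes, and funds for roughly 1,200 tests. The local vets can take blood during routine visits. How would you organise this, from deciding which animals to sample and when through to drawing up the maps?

I'd use seronegative animals as sentinels and combine their seroconversion with grazing diaries and snail habitat surveys. Even mostly positive cows don't implicate their current field, because untreated heifer infections can probably last for years. February gives you only one complete grazing season, so start the diaries, including past grazing, dry periods and treatments, before turnout.

Bleed 20 homebred first- and second-season grazers per farm at turnout, in July, in September and four weeks after housing (640 antibody ELISAs). Choose animals over six months old to avoid maternal antibody, and allow two to four weeks for seroconversion. Bleed ten first-lactation and ten old cows per farm before turnout, retesting negatives after housing (about 240). Add quarterly bulk milk (48 tests) and winter faecal sedimentation or coproantigen on those cows before dosing (160). That leaves about 110 for controls, repeats and the second spring.

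Plot the cows' numerical ELISA values against age. Declining values with few eggs suggest old infection, while consistently high values with several shedders suggest reinfection. Use seroconversion to check.

Walk the fields in May or June and again in September, recording wet flushes, ditch edges and poached ground, with timed searches for the mud snail Galba truncatula. Include the leys, since one leaking trough can support snails and youngstock rarely graze the milkers' fields.

In QGIS, mark fields as high risk (snails, or habitat linked to seroconversion), medium (habitat only) or low (neither), showing your confidence in each. Where practical, keep sentinels on one block between bleeds, or you won't know where they were infected. Use the second spring to check the drafts with each farmer and agree autumn grazing and dosing with their vet.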